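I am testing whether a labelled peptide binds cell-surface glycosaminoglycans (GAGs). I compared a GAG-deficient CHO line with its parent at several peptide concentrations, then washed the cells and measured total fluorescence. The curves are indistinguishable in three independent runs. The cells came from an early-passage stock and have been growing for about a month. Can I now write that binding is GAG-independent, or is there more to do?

For now, write "inconclusive". You would get the same curves if your negative control had stopped being negative. An early-passage stock can harbour cells that make heparan sulfate (HS), and a month is long enough for them to dominate. When a fraction f binds like the parent, you see only (1 − f) of the real difference, so a half-positive culture costs you half the effect. Repeating runs from that stock cannot repair this. There is little evidence on how common it is, which makes the first step below the essential one.

1. Check individual cells when you assay binding. Rest trypsinised cells from each line in medium for about an hour, then stain with an anti-HS antibody such as 10E4. Include a viability dye and a secondary-only control. Examine the flow histograms, and take the positive share of live mutant cells as f.

2. Subclone if the mutant is mixed. Seed 0.5–1 cell per well, check under the microscope for single colonies, and stain roughly twenty. Save a negative clone together with a positive sibling.

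3. Bank vials early. Clones can stay stable over many passages, but restain yours whenever you use them.

4. Bind the peptide on ice and read it by flow cytometry. Remove each clone's unstained median from its peptide median, then subtract the negative clone's result from the positive clone's. This estimates GAG-dependent binding.

5. Add soluble heparin or HS with the peptide, beginning at 0.03–3 µg per 100,000 cells, and run unsulfated hyaluronan in parallel. Inhibition by only the sulfated competitors supports sulfated GAG recognition, although a weak binder may show no clear inhibition.

A cationic peptide will probably still bind negative cells somewhat. Describe that as HS-independent, because you have not tested other GAGs, sialylated glycans or sulfated lipids.

If step 1 instead shows a wholly negative mutant and a positive parent, equal binding above assay background supports HS independence under your conditions.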